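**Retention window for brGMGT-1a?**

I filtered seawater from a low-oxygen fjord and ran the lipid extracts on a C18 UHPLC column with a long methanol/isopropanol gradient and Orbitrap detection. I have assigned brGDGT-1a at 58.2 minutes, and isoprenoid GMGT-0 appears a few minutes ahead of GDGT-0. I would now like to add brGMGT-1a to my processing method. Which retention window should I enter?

**Best answer:** The usual approach is to copy the isoprenoid offset and search early, but that order does not carry over to this branched pair. Expect brGMGT-1a just after brGDGT-1a, as a double peak roughly 0.4 and 0.7 minutes later. Extract m/z 1019.994 and inspect 58.2 to 59.2 minutes first, then the remaining trace. These offsets rest on one method, so check each candidate by MS/MS. The bridge suppresses loss of a whole alkyl chain, which distinguishes your target from brGDGT-1b, an unbridged lipid with the same formula.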